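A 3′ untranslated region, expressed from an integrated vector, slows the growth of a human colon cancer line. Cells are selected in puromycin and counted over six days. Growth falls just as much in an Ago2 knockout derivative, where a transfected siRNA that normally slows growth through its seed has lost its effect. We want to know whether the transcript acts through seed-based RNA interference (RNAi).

Begin with what produces the cell counts. A guide loads into an Argonaute and represses messages matching its seed. No slicing is needed, so Ago1, Ago3 and Ago4 can also serve.

The effect remaining in the knockout therefore depends on how much guide those proteins acquire. A transfected pulse might supply too little, while continuous expression supplies enough, although that explanation is unproven. It follows that the observed counts could arise with or without RNAi.

To separate the possibilities, we need known seed-acting RNAs supplied as the transcript is. Express at least two such shRNAs and a scrambled control with comparable vectors, the same selection and the same six days. Verify expression. Within each genotype, calculate:

Effect = 1 − (count with test RNA ÷ count with its negative control).

If knockout brings both shRNA effects near zero while the transcript's remains, that argues against RNAi. If either shRNA stays active, we learn only that Ago2 is dispensable here. Findings differ among laboratories, so compare the siRNA and shRNAs in your own line.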